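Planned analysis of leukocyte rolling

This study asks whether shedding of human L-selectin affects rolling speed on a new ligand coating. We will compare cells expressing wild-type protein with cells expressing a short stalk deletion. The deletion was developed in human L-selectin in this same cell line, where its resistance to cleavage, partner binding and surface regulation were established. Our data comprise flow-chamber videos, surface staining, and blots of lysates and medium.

We will use the deletion as the shedding-resistant condition without further engineering. Fresh cleavage mapping and a mutant screen are warranted when a design is imported from a paralog, since the recipient may still be cut and may lose a partner that controls its surface abundance. Here the design was validated in the protein and cells under study, so no such transfer is involved.

Routine quality control will confirm comparable starting surface staining and the expected reduction in soluble ectodomain. An analyst unaware of genotype will track cells at matched shear stress and coating density, calculating each cell's speed as distance traveled divided by elapsed time. The same minimum track duration will apply to both groups.

For each independent experimental day, we will take the median speed for each construct and calculate the mutant-minus-wild-type difference. We will report the mean difference and its 95% confidence interval, treating days as replicates. Slower rolling by mutant cells will be interpreted as evidence that shedding increases rolling speed on this coating.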